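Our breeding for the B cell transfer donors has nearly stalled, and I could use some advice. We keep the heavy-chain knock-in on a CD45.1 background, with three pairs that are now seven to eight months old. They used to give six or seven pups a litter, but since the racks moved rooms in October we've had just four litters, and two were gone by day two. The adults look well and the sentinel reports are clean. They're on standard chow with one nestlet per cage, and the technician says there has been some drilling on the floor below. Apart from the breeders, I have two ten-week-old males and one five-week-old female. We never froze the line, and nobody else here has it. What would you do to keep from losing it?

Set up both ten-week-old males now, each with two young CD45.1 females, about seven to ten weeks old and bought in if necessary. Genotype the males first, since one fertile carrier is enough to save the allele. Ordinary B6 females will do if they're quicker to get, although you'll have to breed CD45.1 back to homozygosity. Add your young female to a carrier male at six to seven weeks.

Your breeders are probably slowing with age, with the move and drilling contributing to the lost litters. Keep the old males, which often remain fertile well beyond the females, and give them young partners too. Move the cages to a quiet rack away from the drilling, doors and cage washer. Provide a shelter, 8 to 10 grams of nesting material and breeder chow, and avoid cage changes from a few days before birth until about five days after. Have the facility check the new room's light timer too, because light at night disrupts breeding.

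Check plugs for the first week, then weigh the females about two weeks after mating. No plugs suggests a mating problem, while repeated plugs without pregnancy in young females points to the male, so swap him in either case. Births followed by losses point to disturbance or mothering. I'd set up a couple of CD-1 pairs alongside, so you can foster valuable pups in their first day or two.

Book sperm cryopreservation this week, ideally from two carriers, with a post-thaw fertilization check. Collection is usually terminal, so use the old proven males if their sperm is good, or the young ones once they've sired litters. If there are no pregnancies in four to six weeks, ask the core or an outside service for IVF. Until the line is secure, cull no other carriers, and check whether the originating lab or a repository holds it.

Pause using these mice as donors for now. Heterozygous offspring usually work for heavy-chain knock-in transfers, so experiments could resume in about three months.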